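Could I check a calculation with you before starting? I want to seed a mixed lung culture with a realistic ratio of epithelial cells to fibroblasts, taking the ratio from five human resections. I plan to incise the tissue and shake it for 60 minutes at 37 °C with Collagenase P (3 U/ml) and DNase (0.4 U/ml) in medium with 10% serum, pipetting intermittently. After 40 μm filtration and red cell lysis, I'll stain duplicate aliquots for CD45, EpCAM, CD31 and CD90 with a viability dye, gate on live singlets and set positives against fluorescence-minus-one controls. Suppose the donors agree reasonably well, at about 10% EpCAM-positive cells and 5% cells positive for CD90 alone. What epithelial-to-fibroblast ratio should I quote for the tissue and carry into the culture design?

Flow cytometry counts the cells that come out of the tissue alive, pass the filter as singlets and carry your marker. For the ratio to represent lung, epithelial cells and fibroblasts would need to get through those steps about equally well.

I can't see a reason to expect that. An hour of collagenase releases immune cells readily, but some fibroblasts stay embedded in matrix. Epithelial cells are joined by junctions that collagenase cleaves poorly, so many are lost as clumps, and the thin type I cells are largely destroyed. Then there is CD90, which favours adventitial fibroblasts and misses many alveolar ones. These losses push the ratio in opposite directions, and each could be several-fold, so I can't assume that they cancel. Agreement among donors doesn't settle it, because they all share the same protocol, and your staining controls only tell you where to place the gates.

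So the arithmetic gives 2:1, but I'd quote that only as the ratio of EpCAM-positive to CD90-only cells recovered by this digest. It doesn't establish a tissue ratio.

For that, I'd fix a piece of each resection and count nuclei in the region you want to model, ideally by stereology, using pan-cytokeratin or NKX2-1 for epithelium and PDGFRα or suitable RNA probes for fibroblasts. Meanwhile, you could pilot 1:2, 1:1 and 2:1 and recount after a few days, since attachment and growth will shift whatever you seed.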